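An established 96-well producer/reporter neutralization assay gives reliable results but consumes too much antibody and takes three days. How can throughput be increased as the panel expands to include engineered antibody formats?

Move the same producer/reporter coculture to 384-well plates. Start with a quarter of the cells in 25 to 50 µL, keeping the cell ratio unchanged, which should cut antibody use about fourfold. Use frozen assay-ready cells and a bulk dispenser, and fill the edge wells with medium to limit evaporation.

To shorten the run, compare readings at 6, 24 and 48 hours with your current endpoint. Take the earliest that preserves antibody ranking and a Z' above 0.5. Screen at three or four concentrations in duplicate, reserving full curves for the best candidates and a reference on every plate.

Conditioned supernatant or recombinant ligand on reporters alone is faster and often needs less antibody, so it suits weeding out nonblockers within one format. It can misrank engineered formats, however, because it misses Fc receptor binding, cell targeting and the race to catch freshly secreted ligand. Keep bispecifics, fragments and Fc variants in the coculture, and compare them in molar terms with valency noted. If your producers express CD64, wild-type IgG1 may stay near its soluble-assay IC50 by anchoring at the source, while Fc-silenced formats may need roughly ten times theirs. That may not hold for your ligand, so set the screening doses from one full curve per format.

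Before switching, run eight to twelve antibodies spanning your formats and potencies through both versions. If the shorter assay changes the ranking, keep the three-day incubation in 384 wells and stagger the starts.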